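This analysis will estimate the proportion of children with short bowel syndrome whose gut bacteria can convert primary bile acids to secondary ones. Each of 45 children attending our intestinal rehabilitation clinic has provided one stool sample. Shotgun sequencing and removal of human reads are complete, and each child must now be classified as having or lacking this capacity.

Shotgun reads come from the whole community, including nonproducers with related enzymes. This probably explains why baiA, baiB, baiCD, baiF and baiH can appear together in stool nearly devoid of secondary bile acids. We will therefore classify children by baiE. Finding baiG or baiI will strengthen a call, but their absence will not overturn it. Because narrow databases miss carriers, references will span Clostridium scindens, uncultured Oscillospiraceae, Dorea and Eubacterium sp. c-25. We will not substitute looser cutoffs, which admit baiE-like genes outside complete operons. Fecal bile acids in a subset will test this provisional rule.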